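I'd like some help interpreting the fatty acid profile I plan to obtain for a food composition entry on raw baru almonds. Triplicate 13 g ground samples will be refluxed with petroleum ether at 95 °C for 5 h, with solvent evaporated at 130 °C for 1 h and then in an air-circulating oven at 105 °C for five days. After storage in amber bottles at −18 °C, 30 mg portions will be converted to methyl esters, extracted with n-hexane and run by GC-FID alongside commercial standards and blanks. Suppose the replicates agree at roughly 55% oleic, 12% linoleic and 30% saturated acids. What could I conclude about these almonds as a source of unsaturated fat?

Your GC result describes the fatty acids that survive preparation, so the main question is how much oxidation occurs first. Five hours under refluxing solvent should do relatively little, and one hour at 130 °C probably causes limited loss while consuming some antioxidants. Five days at 105 °C in moving air is far more severe. That is 120 hours under accelerated oxidation conditions, where comparable oils typically exhaust their protection within roughly hours to a day or two.

Linoleic acid oxidises much faster than oleic, while saturates largely survive. The resulting volatile, polar and polymeric products mostly disappear from the normal methyl ester peaks, and normalising to 100% inflates what remains. As a rough illustration, oil starting at 50% oleic, 28% linoleic and 20% saturates, which is plausible for baru, would give nearly your figures after losing a quarter of its oleic and 70% of its linoleic acid. Replicates would agree because they suffered the same damage. Standards and blanks would not reveal it, and cold storage cannot reverse it.

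You could conclude that the almonds contain predominantly unsaturated, oleic-rich fat, but 67% unsaturated and especially 12% linoleic are very likely underestimates, with saturates overstated. I would not enter these values for raw almonds. Extract fresh material, preferably cold, remove the solvent under vacuum or nitrogen at about 40 °C or below, and methylate promptly with an internal standard. Determine total fat on a separate portion without the prolonged heating, so that you can report grams per 100 g of almonds.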